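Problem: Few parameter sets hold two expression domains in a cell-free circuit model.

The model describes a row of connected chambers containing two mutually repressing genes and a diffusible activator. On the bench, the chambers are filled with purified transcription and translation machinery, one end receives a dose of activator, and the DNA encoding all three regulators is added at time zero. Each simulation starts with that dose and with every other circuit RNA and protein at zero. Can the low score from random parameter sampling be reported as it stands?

Yes. Starting at zero distorts a screen when some regulators are already expressed at the stage being modeled. Their artificial buildup can send the system into the wrong stable state, so they should begin at their own steady state, solved for each parameter set.

Here the DNA enters a purified mixture at time zero, so no circuit product is present beyond the dose you included. The buildup in the simulation also happens in the chambers. Keep the zeros, and report the score as the fraction of sampled sets that reach and hold both domains under this loading protocol.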